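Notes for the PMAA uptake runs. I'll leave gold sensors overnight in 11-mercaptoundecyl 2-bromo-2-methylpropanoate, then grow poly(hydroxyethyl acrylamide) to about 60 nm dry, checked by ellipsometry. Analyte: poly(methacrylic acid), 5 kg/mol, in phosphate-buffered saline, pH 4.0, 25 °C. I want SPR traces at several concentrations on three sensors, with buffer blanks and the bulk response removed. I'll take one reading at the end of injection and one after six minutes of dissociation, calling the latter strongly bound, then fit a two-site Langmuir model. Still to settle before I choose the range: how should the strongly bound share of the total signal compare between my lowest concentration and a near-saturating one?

Let's follow a PMAA chain into the brush. At pH 4.0 most of its acid groups are protonated, so it can hydrogen-bond to the brush at many points. At low concentration it finds plenty of free partners, makes many contacts and rarely releases them all together. Near saturation, the best positions are occupied, so later arrivals make fewer contacts and leave more easily. Provided we rinse with the same pH 4.0 buffer, those loosely held chains wash out first while the well-anchored ones remain.

Could our chain instead reach the initiator layer and stick there, imitating strong binding? It would have to cross a dense brush, 60 nm thick even when dry, which offers binding partners all the way down. Any exposed patches could hold at most a fraction of a monolayer, roughly a nanometre of material or less, whereas the brush can take up polymer throughout its volume. That could add a small persistent offset, but it is unlikely to dominate or reverse the trend.

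We should also consider the clock. A released chain can rebind before escaping, and a dilute injection may not reach equilibrium, so six-minute retention is an operational measure rather than a pure count of one kind of site. Rebinding is easiest in a sparsely occupied brush, however, so it reinforces the expected trend. It affects how literally we read the fitted constants more than the direction of the comparison.

We should therefore expect the strongly bound share to be highest at the lowest concentration and smaller near saturation. Its absolute signal will rise and level off early, while weak binding keeps adding to the total. In the two-site model, the share falls towards the strong sites' fraction of total capacity, adjusted for what dissociates or lingers over six minutes. A wide, logarithmically spaced range, starting each injection from a cleared brush, will capture both regimes.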